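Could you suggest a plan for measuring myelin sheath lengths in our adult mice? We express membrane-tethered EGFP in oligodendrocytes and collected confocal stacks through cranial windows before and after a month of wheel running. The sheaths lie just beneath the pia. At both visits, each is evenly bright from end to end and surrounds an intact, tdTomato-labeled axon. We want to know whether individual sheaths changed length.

Most people would trace the existing confocal stacks, and here that is right. Confocal becomes doubtful after axon loss, when sheaths can turn into bright pieces joined by dim membrane. Missing those connections probably exaggerates loss, so such sheaths call for two-photon imaging. Your superficial sheaths have intact axons and uniform brightness, leaving no faint stretches to overlook.

Choose sheaths roughly parallel to the pia, align the visits using neighboring structures, and trace each from tip to tip. Report 100 × final length / baseline length for every sheath.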